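Sonication is meant to open bacteria so that their contents can make protein in a tube. I read that about twice the best energy leaves a poorer extract, perhaps through interfering nucleic acids and debris, although warming and respinning it helps.

Ultraviolet tests are meant to reveal whether bacteria mutate readily. Some pseudomonads respond strongly to a low dose and barely at all to a high one, probably because too many die. I take both as cases where the treatment that creates an output also undermines it when overdone.

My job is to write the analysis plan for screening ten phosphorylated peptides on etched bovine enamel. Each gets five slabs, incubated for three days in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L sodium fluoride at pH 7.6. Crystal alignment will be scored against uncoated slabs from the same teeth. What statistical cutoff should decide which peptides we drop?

Any cutoff would be applied to results from one aggressive setting. If that setting lies past the peak, good and bad candidates can sink to the same floor. The bath's supersaturation is my sonication energy or ultraviolet dose, and an unaligned deposit is my apparently unresponsive strain. I would be dropping useful peptides with great statistical confidence. I know of no cleanup like the extract's that would save these slabs, so the change must come before incubation.

Concentrated calcium phosphate can leave disordered mineral even on a capable template with trace fluoride present, probably because spontaneous precipitation overwhelms the coating's guidance. My rule will be that failure in this buffer eliminates nothing. Every candidate gets about six days in artificial saliva, replaced daily, beside uncoated and unmodified-peptide controls. I will apply the cutoff to alignment and hardness recovery from that run, and give any thin but ordered layer more time.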